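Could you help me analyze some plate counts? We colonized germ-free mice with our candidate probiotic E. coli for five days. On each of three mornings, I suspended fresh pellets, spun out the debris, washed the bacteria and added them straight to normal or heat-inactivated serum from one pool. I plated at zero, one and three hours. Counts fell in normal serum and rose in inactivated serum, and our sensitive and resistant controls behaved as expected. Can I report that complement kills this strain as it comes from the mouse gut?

Yes, you can. A killing result deserves suspicion when the bacteria were grown only in rich broth, because some E. coli that die in serum after LB will multiply there after growth in glucose minimal medium or in the gut. Your cells went from fresh feces into serum without being cultured. They already represent the state you are asking about, so the ordinary analysis applies.

1. For each tube and time, calculate F = CFU(t)/CFU(0). Values below one indicate killing, and values above one indicate replication.
2. Estimate complement's contribution as log₁₀(F in inactivated serum/F in normal serum). A positive value means that survival was lower with active complement.
3. Where plates had no colonies, use the detection limit and report the result as a bound.
4. Show all three days alongside the controls, and base your statement on the highest survival in normal serum.

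Describe the strain as serum-sensitive when recovered from these mice. Mention that they had no competing microbiota and that the assay does not measure escape from the gut.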